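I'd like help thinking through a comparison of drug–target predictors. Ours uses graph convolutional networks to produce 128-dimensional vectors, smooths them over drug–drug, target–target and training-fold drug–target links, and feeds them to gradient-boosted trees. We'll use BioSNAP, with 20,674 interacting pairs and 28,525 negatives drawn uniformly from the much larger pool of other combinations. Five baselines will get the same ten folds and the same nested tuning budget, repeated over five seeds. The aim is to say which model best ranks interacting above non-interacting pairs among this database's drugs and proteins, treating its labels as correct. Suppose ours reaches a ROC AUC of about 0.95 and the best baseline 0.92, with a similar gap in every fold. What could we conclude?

I'll follow one held-out drug–protein pair through the pipeline. Its two members get vectors, borrow information from their neighbours and reach the trees. Is the pair still unseen when scored? If its own link had entered the smoothing, that could easily produce a 0.03 lead. But only training-fold drug–target links are used, so as described it is. Its drug and protein may be familiar from other pairs, and well-connected ones will tend to score highly, but that is legitimate information for ranking within this database.

Next I wonder about the company it keeps. Negatives are far scarcer here than in the full pool, so could that flatter the result? ROC AUC is the probability that a random positive outranks a random negative, which doesn't depend on their proportions. Uniform sampling preserves the negatives' score distribution, and with 28,525 of them, the sampling error is roughly a few thousandths at most. Using the whole pool for evaluation would lower precision sharply, but should leave both AUCs and their gap essentially unchanged.

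With shared folds, equal tuning and a consistent gap, I would conclude that your model is the best of the six at ranking interacting above non-interacting pairs among BioSNAP's drugs and proteins. It misorders about 5% of positive–negative comparisons, against 8% for the best baseline. I'd report the paired difference of about 0.03 on that basis, leaving performance on new drugs or targets and precision among the top hits as separate questions.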